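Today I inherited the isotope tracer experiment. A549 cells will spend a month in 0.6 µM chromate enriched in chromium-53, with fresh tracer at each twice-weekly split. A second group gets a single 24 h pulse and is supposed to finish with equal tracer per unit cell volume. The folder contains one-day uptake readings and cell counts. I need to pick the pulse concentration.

I can't project those readings upward. Even with fresh tracer and slowed growth, passaged cells may hold only about a third of their day-one level. That suggests a pulse near 0.2 µM, although the evidence is too slim to skip checking. I'll run the continuous group for two weeks first, measuring weekly for a plateau with density, medium volume and time since feeding fixed. Then I'll multiply 0.6 µM by the ratio of chronic to one-day burden at that dose, both background corrected. I'll test pulses on either side at matching density and interpolate.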